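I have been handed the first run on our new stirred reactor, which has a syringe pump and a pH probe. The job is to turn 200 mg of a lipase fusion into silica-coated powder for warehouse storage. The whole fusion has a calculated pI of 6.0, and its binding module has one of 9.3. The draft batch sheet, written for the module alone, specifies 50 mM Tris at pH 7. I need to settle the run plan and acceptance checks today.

I should plan around 50 mM glycine at pH 7.4, with all Tris exchanged out and nothing else added. The silica will meet the entire fusion, so 6.0 is the pI that counts. In Tris, the particles could stall at a size that runs through the filter, basic module or not, and I could collect nothing. Pumping and stirring will not change the protein's charge. Magnesium is tempting, but it could fill the vessel with precipitate and still miss most of the lipase.

Glycine can give almost total capture. Still, its record is short and the reason it works is unsettled, so tubes come before the reactor.

I will compare glycine, the drafted Tris, and Tris plus 20 mM calcium chloride, my reserve option. Each gets 1 mL of protein at 1 mg/mL and a matching blank without protein. I will add prehydrolysed tetraethyl orthosilicate at 1:50, allow an hour, spin at 14,500 × g and wash with water. My deciding figure is 1 − (protein mass in supernatant and wash)/(input mass).

The best condition goes into the reactor at the same ratios. I must log the pH, because glycine has hardly any buffering capacity at 7.4. Then I will harvest on 0.7 μm glass fibre, assay what passes through, wash the cake and dry it for 24–48 hours. I expect roughly 500–700 mg if capture is good.

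For acceptance, each milligram sampled gets an hour in 1 mL of a 1:1 mixture of 50 mM Tris at pH 7 and 190 mM sodium fluoride at pH 2.9, under hydrofluoric acid precautions. After buffer exchange, I will look for about 0.27 mg of protein and reconcile recovery with input.

Finally, I will hold powder and untreated solution at 37 °C for seven days, and separate portions at 95 °C for 2.5 hours. SDS-PAGE, circular dichroism, light scattering and lipase activity, all against unstressed protein, will tell me whether the coating protects it.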